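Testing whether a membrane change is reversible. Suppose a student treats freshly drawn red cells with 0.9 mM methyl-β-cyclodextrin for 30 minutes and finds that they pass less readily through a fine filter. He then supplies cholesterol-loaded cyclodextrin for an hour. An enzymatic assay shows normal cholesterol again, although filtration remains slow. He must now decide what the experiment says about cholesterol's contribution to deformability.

Count the cholesterol domains on living cells, scoring the rim separately from the centre. Red cells carry cholesterol-enriched domains that favour their curved edge, and central domains that are also rich in sphingomyelin. Add-back can replenish total cholesterol and central domains while leaving the edge bare and filtration impaired. Extraction destroys this spatial information.

To see it, expose fresh untreated, depleted and replenished cells from one donor to the fluorescent cholesterol probe mCherry-D4, at 0.55 µM for 25 minutes at 20 °C. Wash them, give them four minutes to attach to poly-L-lysine and four to spread in new medium, and collect confocal images promptly. Record domains per face and the proportion lying at the rim.

Restoration is complete only when both measures, along with content, regain untreated values. Decide the allowable difference in advance from untreated replicates. If the rim has not recovered, the student cannot rule out cholesterol.

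Neither can he conclude that rim domains control deformability. The evidence is sparse, other regimens may behave differently, and the probe itself might influence domain position.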